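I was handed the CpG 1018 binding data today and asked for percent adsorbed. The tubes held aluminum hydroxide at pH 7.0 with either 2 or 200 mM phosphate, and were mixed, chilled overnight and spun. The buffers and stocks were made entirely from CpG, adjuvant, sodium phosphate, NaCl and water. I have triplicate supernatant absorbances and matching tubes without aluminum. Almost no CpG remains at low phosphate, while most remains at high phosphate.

Dismissing the partial uptake at high phosphate as an artifact could throw away real binding. I would be suspicious if LDAO were present, because at 0.05% it can apparently precipitate free CpG, even from clear neutral saline, and lower the aluminum-free control too. Reports on that are mixed, so anyone using it should compare aluminum-free recovery with and without detergent.

These ingredients include no detergent, though, and there is no antigen stock to carry any in. That cause is absent, and the existing controls will serve.

I will subtract matched blanks and calculate concentration in mg/mL as A260/(25.6 × path length in cm), allowing for any dilution. At each phosphate level, percent adsorbed is 100 × [1 − (sample concentration/control concentration)].

The pattern also makes chemical sense to me. Aluminum hydroxide is positive in low phosphate and attracts CpG, whereas abundant phosphate competes for the surface and turns it negative. I will report both means with their standard deviations and describe the result as reduced adsorption at high phosphate.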